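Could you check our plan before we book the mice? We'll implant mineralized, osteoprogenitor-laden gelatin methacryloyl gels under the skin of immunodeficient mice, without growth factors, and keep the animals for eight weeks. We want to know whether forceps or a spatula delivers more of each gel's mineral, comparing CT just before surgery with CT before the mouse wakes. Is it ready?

A culture-grown deposit left for weeks in an animal makes me think of clearance, which can erase a signal before it is measured. Manganese tracer in mouse brain can likewise brighten a region within hours and fade by the next day, probably as removal overtakes supply.

Your mineral may well disappear. Limited evidence indicates that, without BMP-2, it shows in weeks 1–3 and resorbs after about week 5. But that misleads only if the loss precedes the measurement, and both your scans are finished on the day of surgery. Nothing afterwards can change which tool delivered more. Run it as written, and compare the fraction of mineral delivered by each tool.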